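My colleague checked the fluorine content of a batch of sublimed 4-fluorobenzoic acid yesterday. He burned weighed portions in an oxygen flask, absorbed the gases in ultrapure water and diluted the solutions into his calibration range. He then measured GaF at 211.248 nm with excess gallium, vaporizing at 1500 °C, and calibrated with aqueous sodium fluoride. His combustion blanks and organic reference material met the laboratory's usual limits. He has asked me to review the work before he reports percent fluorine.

The procedure is suitable, and he can report the result.

With a GaF program this hot, I first ask what else enters the furnace. Extracts of feed, bone or minerals carry calcium, which probably captures fluorine as CaF once it atomizes, and phosphate, whose spectrum overlaps the line more strongly with heat. For those materials I would request vaporization around 1300 °C, just above the signal maximum, along with recovery checks and standard addition.

His compound, however, contains only carbon, hydrogen, oxygen and fluorine, and its combustion products went into ultrapure water. There is no source of calcium or phosphate, and no hydrochloric acid to suppress the signal. Running at 1500 °C may cost some sensitivity, but the standards lose the same proportion, so the calibration accounts for it.

He should subtract the combustion blank, divide the net integrated absorbance by the calibration slope, and calculate percent fluorine as 100 × c × D × V/m. Here c is in mg/L, D is the dilution factor, V is the absorbing solution's volume in liters and m is the sample mass in milligrams. No rerun is needed.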